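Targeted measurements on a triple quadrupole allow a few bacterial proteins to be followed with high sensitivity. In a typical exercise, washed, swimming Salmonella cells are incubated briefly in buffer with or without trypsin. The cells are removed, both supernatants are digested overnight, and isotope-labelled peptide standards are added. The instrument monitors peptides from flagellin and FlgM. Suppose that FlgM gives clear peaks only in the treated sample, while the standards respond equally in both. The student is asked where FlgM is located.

These peaks cannot establish a surface location. Trypsin can change the release or recovery of soluble exported proteins, so secretion need not contribute equally to both samples. Overnight digestion and late-added standards cannot reveal protein that never reached the final supernatant, whatever the instrument.

Classify each target as surface-anchored, secreted or cytoplasmic before comparing signals, and monitor ribosomal proteins and elongation factor Tu for lysis. Report FlgM as secreted, with protease-dependent recovery. The mechanism remains uncertain, and spiking intact protein into a control before cell removal would test for handling losses.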